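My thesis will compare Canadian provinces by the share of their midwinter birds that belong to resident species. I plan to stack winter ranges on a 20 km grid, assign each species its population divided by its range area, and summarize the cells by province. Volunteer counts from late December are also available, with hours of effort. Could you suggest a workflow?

In North American midwinter counts, a species' local abundance rarely differs detectably by migratory class. That is probably why ignoring abundance costs little, while crude densities add noise. For most trait means and proportions, maps treating species alike fit counts better than the weighting you propose.

Make your first map by dividing the resident species in each cell by all species there. Make your density-weighted map as its competitor.

Use the December counts only for testing. With the same species set as the maps, calculate resident individuals over all individuals from unrounded counts per hour, allowing for detectability where you can. Regress each map's values on those shares and compare R² and slope. Do this even if residents seem no more abundant than other birds, since that screen can overlook useful weights.

The slope matters especially for your comparison. Such maps average slopes under one half, so provinces could look more alike than they are.

Summarize the equal-weight map if it fits adequately and no worse than its competitor. Try the densities if they are clearly better, and where both disappoint, get more local counts before ranking provinces.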